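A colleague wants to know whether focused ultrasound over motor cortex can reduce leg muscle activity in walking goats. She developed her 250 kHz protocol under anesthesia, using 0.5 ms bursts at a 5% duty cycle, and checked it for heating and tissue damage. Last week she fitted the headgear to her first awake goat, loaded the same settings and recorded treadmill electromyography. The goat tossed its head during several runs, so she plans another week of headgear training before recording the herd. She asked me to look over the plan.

More training is unlikely to be enough, because the ultrasound itself may be disturbing the goat. Even acclimated sheep often shake their heads at intensities that cause no heating or damage under anesthesia. The cause is unknown, although the scalp receives the beam before the skull weakens it.

She should find a separate intensity for each goat before recording. She can deliver about ten seconds of her pulsing, watch for head shaking or sudden movement, and lower the intensity and retest until the animal stays undisturbed. That value should be logged and used for the same goat's off-target controls.

Sheep often need about a third of the anesthetized setting, roughly 5 W/cm² pulse-average in the brain. This estimate rests on little evidence, and her own tests must establish what goats accept.

She should then confirm that the lower dose works by randomizing on-target, off-target and no-ultrasound sessions. She is looking for a small, reversible fall in muscle activity opposite the sonicated hemisphere that is missing from both controls.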